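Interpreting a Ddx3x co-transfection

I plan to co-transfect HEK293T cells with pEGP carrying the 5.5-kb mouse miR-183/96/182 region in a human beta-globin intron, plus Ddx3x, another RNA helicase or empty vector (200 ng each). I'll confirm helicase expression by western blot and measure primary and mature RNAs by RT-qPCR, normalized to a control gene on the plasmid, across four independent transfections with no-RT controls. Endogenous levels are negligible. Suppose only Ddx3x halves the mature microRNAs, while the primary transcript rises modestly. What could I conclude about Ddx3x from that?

The RNA is transcribed, cropped by Drosha, exported, cut by Dicer and loaded into Argonaute. Reduced transcription would lower primary and mature forms together, as would an increase in the normalizer. Neither explains opposite movements, and the normalizer cancels from the mature-to-primary ratio.

The foreign intron offers another route, because Ddx3x might alter splicing and thereby the time available for cropping. However, Drosha routinely processes intronic hairpins without needing splicing to finish, and every group carries the same construct. An artefact would require a Ddx3x-specific change in intron handling large enough to halve output, which is possible but less likely than an effect on processing itself.

Further downstream, losses at export, dicing or mature RNA turnover could lower the microRNAs, but would not readily raise the primary transcript. Reduced cropping explains both changes. The rise need only be modest, since uncropped RNA is also degraded.

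The reasonable conclusion is that overexpressed Ddx3x inhibits maturation of miR-183/96/182 in this system, most likely at the primary transcript processing step, and that this is not a general consequence of helicase overexpression. Direct binding, a need for helicase activity and the same role for endogenous Ddx3x in retina would each need separate evidence.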